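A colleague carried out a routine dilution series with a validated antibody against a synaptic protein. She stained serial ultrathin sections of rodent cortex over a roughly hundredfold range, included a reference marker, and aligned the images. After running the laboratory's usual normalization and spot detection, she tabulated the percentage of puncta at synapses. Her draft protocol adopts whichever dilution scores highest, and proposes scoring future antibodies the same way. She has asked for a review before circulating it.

The score is suitable for comparing antibodies against one target, but the protocol should choose dilutions by detected synapse density. When images are normalized and puncta are filtered by size, weakening a good antibody thins out synaptic and nonsynaptic detections about equally. The winning percentage may be just a small fluctuation on a flat curve. Over a range like hers, density can drop by a factor of about two to eight without that table revealing it.

Her existing images will serve, provided that they cover at least three consecutive sections and the reference is validated for the relevant synapses. She should confirm that the software computes foreground probability as Φ((intensity − mean)/SD) from each channel's own statistics, Φ being the standard normal cumulative distribution. It should take the product over 0.2 × 0.2 µm and insist on labeling in two successive 70 nm sections, unless the target is sparse or alignment is poor. Candidate and reference probabilities should then be combined within 0.2 µm for overlapping proteins or 0.6 µm for adjacent ones. She should test a threshold of 0.9 by eye on a small region and apply the final value everywhere.

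Next to her column of synapses per candidate punctum, she needs a column of synapses per cubic micrometer. The working dilution should keep this second number near its best, unless a lower value brings a markedly better percentage. Future antibodies can be ranked by percentage, with density as the tiebreaker.

The protocol also needs warnings. Densities greatly exceeding 1 excitatory or 0.15 inhibitory synapses per µm³ point to nonspecific binding. Widely scattered punctum volumes point to clumping, and scores over 100% to splitting. Extrasynaptic protein lowers the score legitimately, while cross-reactivity can go unnoticed. Finally, the flat response has little replication behind it, so she should restain to confirm any apparent peak.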